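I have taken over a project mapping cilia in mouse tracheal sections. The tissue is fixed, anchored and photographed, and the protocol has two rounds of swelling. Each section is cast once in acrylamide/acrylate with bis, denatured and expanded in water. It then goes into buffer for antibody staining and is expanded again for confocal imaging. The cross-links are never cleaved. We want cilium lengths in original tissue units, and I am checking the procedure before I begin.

A gel cross-linked with bis keeps some unreacted vinyl groups after it sets. They matter when fresh monomer is polymerized inside that gel, because the new chains can attach to the old network and may hinder its swelling. For successive castings without cleavage, I would consume them in between with ammonium persulfate and TEMED in water containing no monomer.

My sections, though, are cast only once. Their second expansion is just the same network recovering the size it lost in salty buffer. No later polymerization takes place, so there is no new network to attach and no reason to quench. I can follow the protocol as written.

First, I will check that the photographs contain landmarks I can find again, since my scale depends on them. I will soak the sections in cold monomer solution so that it penetrates before setting, then polymerize in a humid chamber.

Next, I will denature for the full specified time, because tissue that remains stiff can tear or stretch unevenly. I will wash out the detergent and change the water until the gels stop growing, which should be at around four times their starting width.

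After that, I will move them into staining buffer and apply the primary and secondary antibodies, washing after each. Shrinkage at this stage is normal and reversible. I will return them to pure water until their size is steady, then mount them so that they neither drift nor dry during imaging.

Finally, I will register the confocal images to the photographs and look for distortion. The expansion factor is the distance between two landmarks in the final image divided by their original separation, averaged over several pairs. I will divide each measured cilium length by that factor.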